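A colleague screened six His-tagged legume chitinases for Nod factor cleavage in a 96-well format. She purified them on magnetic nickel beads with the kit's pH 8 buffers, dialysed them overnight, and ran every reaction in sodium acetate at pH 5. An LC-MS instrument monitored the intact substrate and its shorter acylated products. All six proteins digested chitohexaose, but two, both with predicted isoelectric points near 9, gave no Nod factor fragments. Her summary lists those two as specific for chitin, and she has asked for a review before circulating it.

The two negatives need repeating under different conditions. A chitinase can digest chitin oligomers yet appear inert on Nod factors after routine purification and assay at pH 5. Chitohexaose therefore cannot validate these wells, and a sensitive detector cannot find products that never formed. The essential change is to extract at pH 7.5, add glycerol and neutralise immediately, and assay fresh at pH 7.

1. Lyse the cells cold in 50 mM sodium phosphate, 300 mM NaCl and 10 mM imidazole at pH 7.5, well below the tagged proteins' isoelectric points. Wash the beads in this buffer with 20 mM imidazole.
2. Elute in 1.5 resin volumes of the buffer with 600 mM imidazole, readjusted to pH 7.5.
3. At once, add one eluate volume of glycerol and enough 500 mM sodium acetate, pH 4.0, to reach pH 7.0. This takes about 0.47 volumes, which should be checked beforehand on blank buffer.
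4. Estimate concentration against BSA on a gel. Omit dialysis, because strong dilution into the assay deals with the imidazole.
5. Set up 100 µL reactions with 25 mM potassium phosphate at pH 7.0, 0.5% DMSO, 10 µg/mL BSA, 60 µM Nod factor and 0.25 µg/mL fresh enzyme. Incubate sealed for 12 hours at 37 °C, including an identically handled empty-vector preparation.
6. Extract with 100 µL n-butanol, dry the upper phase, and redissolve it in minimal DMSO.
7. Separate on C18 in 35% acetonitrile with 40 mM ammonium acetate, and confirm acylated products by mass.

If the wells stay negative, she should compare pH 5, 6 and 7 with one fresh batch, add more enzyme with matched imidazole controls, and try other Nod factors. The recipe rests on one enzyme, and which change matters is unknown, so she should adopt them together. Her positives stand, since some related hydrolases work at pH 5.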